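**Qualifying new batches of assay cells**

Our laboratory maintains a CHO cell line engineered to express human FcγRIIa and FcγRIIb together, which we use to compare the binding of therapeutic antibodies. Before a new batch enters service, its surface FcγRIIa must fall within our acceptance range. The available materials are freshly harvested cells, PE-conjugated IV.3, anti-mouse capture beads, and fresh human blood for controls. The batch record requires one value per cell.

Mask FcγRIIb with unlabeled 2B6 in every tube used to count FcγRIIa. Saturating IV.3 also attaches to FcγRIIb, so an unmasked batch could pass despite having too little FcγRIIa.

1. Chill washed cells on ice in azide buffer to keep surface receptor numbers stable.
2. Apply a validated Fc block. This reduces Fc-mediated binding, although the cross-reaction remains.
3. Incubate with 2B6 N297Q at 10 µg/mL for about 15 minutes. This aglycosylated variant is chosen because its Fc binds Fcγ receptors poorly.
4. Leave the 2B6 in, stain with saturating IV.3-PE for about 20 minutes, and wash cold. Less IV.3 would undercount.
5. Stain beads at the same IV.3 concentration, fit log capacity against log fluorescence, and subtract converted fluorescence-minus-one background from the converted signal. Record antibody-binding sites, since one antibody can occupy two receptors.
6. Verify the effect locally, because experience differs between laboratories. In control blood, masking should bring B cells close to background and leave monocytes unchanged. Increase 2B6 if B cells remain stained.

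Omit 2B6 masking when counting FcγRIIb itself.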